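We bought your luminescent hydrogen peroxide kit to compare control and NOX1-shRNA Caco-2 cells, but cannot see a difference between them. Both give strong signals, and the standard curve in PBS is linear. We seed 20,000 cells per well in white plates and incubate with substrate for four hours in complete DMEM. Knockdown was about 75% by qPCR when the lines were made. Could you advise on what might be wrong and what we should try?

The likeliest problem is background from four hours in complete DMEM, which can generate peroxide and mask the cells' contribution. Your PBS standards would not reveal this.

Please compare cell-free and cell-containing wells in both DMEM and HBSS with calcium and magnesium, at 30, 60 and 120 minutes. If cell-free DMEM is nearly as bright, switch to HBSS. Prepare standards in the same buffer, subtract blanks, normalise to cell number, and use catalase to confirm specificity.

Also repeat the qPCR at your current passage, as shRNA can become silenced. Reselect or thaw early stocks if needed.

If both checks pass, basal NOX1 activity may be too low. Try 100 nM PMA, with 10 µM DPI as an inhibitor control, or measure superoxide by SOD-inhibitable L-012 luminescence.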